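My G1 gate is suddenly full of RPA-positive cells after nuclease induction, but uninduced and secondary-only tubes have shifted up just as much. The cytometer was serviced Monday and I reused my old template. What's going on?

Most likely the service changed the detector response or laser alignment, so your old voltages and gates no longer fit. The secondary-only tube has no RPA antibody, so an equal shift there means this isn't evidence of G1 resection.

1. Compare the settings in an old FCS file with the new run, including voltage or gain, compensation, and area versus height. Check the service report for filter changes, and correct anything that was reset.
2. Run unstained cells and, ideally, beads for which you have pre-service readings. If they have shifted too, it's the instrument. Run its QC, then adjust the voltage to restore the old bead position or put the negatives comfortably on scale.
3. Redo compensation with fresh single stains, since DNA dye spillover can lift every tube. Redraw the singlet and G1 gates, then set the RPA threshold at about the 99th percentile of uninduced G1 cells.
4. If beads, unstained and DNA-dye-only cells are unchanged, suspect secondary background. Use a fresh, spun aliquot and check the dilution and washes.

Your current run is probably usable if nothing is off scale. Regate against its own controls and compare induced with uninduced G1 medians, without pooling raw intensities from before and after the service. Save a new template with bead target values so the next service is easy to correct for.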